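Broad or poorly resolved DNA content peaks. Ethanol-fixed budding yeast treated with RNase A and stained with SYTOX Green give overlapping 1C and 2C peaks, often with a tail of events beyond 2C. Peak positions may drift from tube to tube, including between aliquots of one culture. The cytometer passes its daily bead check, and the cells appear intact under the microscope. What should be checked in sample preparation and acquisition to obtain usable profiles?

The likeliest cause is an inconsistent ratio of dye to cells, especially when peaks shift between aliquots of one culture. Clumps usually account for the tail beyond 2C, and incomplete digestion adds width. Check the following in order.

- Match cell numbers and keep the dye in excess. Stain about 1 to 2 million cells in 1 mL of 1 µM SYTOX Green in 50 mM sodium citrate, pH 7.2 to 7.5, from one master mix. Leave for at least an hour in the dark and run without washing.
- Break up clumps. Sonicate for about 10 seconds at low power shortly before running, and confirm separation under the microscope.
- Digest thoroughly. Wash out the ethanol twice, then use 0.25 mg/mL RNase A for two hours to overnight at 37 °C. Follow with 0.5 to 1 mg/mL proteinase K for an hour at 50 °C, which often sharpens peaks considerably.
- Acquire at the lowest flow rate, at a few hundred events per second, and let the signal settle before recording. Use a linear scale and fixed gain, and collect at least 20,000 cells. Exclude aggregates by fluorescence width against area, taking care to retain budded cells.
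- Fix evenly. Resuspend log-phase cells in water, add ethanol to 70% while vortexing, and leave overnight at 4 °C.

To separate these causes quickly, stain one digested sample at three cell densities spanning a tenfold range. Peaks that move down as density rises indicate limiting dye. A tail that shrinks after sonication indicates clumps, while peaks that narrow after further digestion indicate residual RNA or protein.

Include an asynchronous wild-type haploid and a G1 reference, such as alpha-factor-arrested MATa cells. If these resolve well but a test strain does not, consider large cell size, mitochondrial DNA or altered ploidy. If the controls also stay broad, repeat with fresh RNase and dye.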